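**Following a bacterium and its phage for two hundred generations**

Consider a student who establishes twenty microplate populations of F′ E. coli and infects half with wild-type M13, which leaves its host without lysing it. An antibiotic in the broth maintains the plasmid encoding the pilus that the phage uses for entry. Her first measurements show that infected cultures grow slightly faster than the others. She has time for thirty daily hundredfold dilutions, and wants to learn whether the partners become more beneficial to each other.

The usual approach is to transfer a little of each culture into fresh broth and trust the daughters to inherit the infection. This can leave most populations with no detectable phage within a few weeks. As an infection becomes established, phage genomes fall from several dozen per cell to around ten, output drops, and some daughters are born free of phage. This is the likely explanation for the losses, though resistance has not been ruled out. Neither the early growth advantage nor selection for the pilus plasmid ensures persistence.

The remedy is to provide a few new hosts at every transfer, which probably keeps production going through fresh infections.

1. The evening before, inoculate the same broth with uninfected ancestor from frozen stock.
2. In the morning, dilute this culture 1:100.
3. Fill each new well with 196 µl of broth, 2 µl of the previous whole culture and 2 µl of diluted ancestor.
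4. Check the added fraction, f = A/(A + E). Here A is volume times density for the diluted ancestor, and E is the same product for the transferred culture. Equally dense overnights give 1/101, or about 1%. Otherwise, alter the dilution.
5. Give the uninfected lines the same addition.

A small supplement lets the hosts evolve, whereas 50% would replace half of them daily. The 1% figure is a working value with no claim to be optimal. In another system, try several fractions, including zero, and keep the lowest that works. An experiment specifically testing vertical transmission should forgo the supplement and start more lines.

Persistence must still be verified, because a population can lose its phage and remain a fast grower. At every fifth passage and the last, filter all cultures, including controls, and spot 2 µl on susceptible ancestor in a 0.7% agar overlay. A positive spot establishes production, though not how many cells are infected. Follow negatives with PCR for defective or integrated genomes. Finally, test evolved phage on the ancestor, which it may harm even while its own hosts thrive.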